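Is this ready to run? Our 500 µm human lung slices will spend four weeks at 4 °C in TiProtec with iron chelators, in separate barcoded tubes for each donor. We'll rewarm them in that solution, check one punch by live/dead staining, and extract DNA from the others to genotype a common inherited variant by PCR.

Mixing up donors is the standard worry, and your barcoded tubes address it. The plan also resembles cases where a preliminary sign conceals a later failure, as when B cells switch on an early signal after IL-13 but never mount the full response. Indeed, after four weeks with chelators, lung slices can stain respectably while having about a fifth of the metabolic activity of those stored without them. For metabolic work, you would omit the chelators and judge by function after rewarming.

However, a concealed failure matters only if the answer depends on the step that fails. Your slices may well be sluggish, but sluggish cells carry the same inherited alleles, and PCR supplies its own enzyme. Keep your solution, extract the DNA, and genotype with your normal controls.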